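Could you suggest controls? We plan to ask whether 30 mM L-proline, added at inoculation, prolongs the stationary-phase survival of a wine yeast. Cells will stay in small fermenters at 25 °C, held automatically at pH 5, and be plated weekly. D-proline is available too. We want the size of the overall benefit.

Most people would worry about the supplement changing acidity, but your pH control handles that. My concern is letting a heavy dose of a similar substance represent no treatment. Should it help too, you would count only the excess. In mouse maze tests, light meant to stimulate neurons can spoil even the controls' performance, probably by distraction, concealing any real deficit.

D-proline could likewise shift your baseline and make L-proline look weak. That is only a suspicion, but in laboratory yeast D-serine, inert at 5 mM, extends lifespan at 10–30 mM, though less than L-serine. The cause is unknown: it neither replaces the nutrient nor, at 10 mM, changes pH.

Use unsupplemented vessels as your baseline, add an unrelated osmolarity-matched control, and run both prolines at 5, 10 and 30 mM. Report L minus untreated as the benefit, and call D-proline inactive only at doses where it matches both controls.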